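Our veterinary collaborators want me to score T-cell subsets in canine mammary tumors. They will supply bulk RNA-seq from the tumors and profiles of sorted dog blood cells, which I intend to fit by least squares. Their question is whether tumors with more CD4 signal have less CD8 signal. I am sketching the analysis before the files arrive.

An inverse relationship could come from my fit. Anticorrelated estimates occur in human thyroid carcinoma and uterine carcinosarcoma when TCGA RNA-seq is fitted to microarray references. The likely cause is a few enormous expression values pushing signal between similar profiles. For dogs, that is a reason to check.

I'll start with joint batch correction, retain just one of any references correlating at 0.9 or more, and exclude each reference's top 1% most expressed signature genes throughout. After nonnegative least squares, I'll correlate the two subset estimates across dogs.

A Pearson's r above -0.3 leaves the fit in place. Otherwise I'll try pooling the highest remaining signature gene from every tumor, striking that pool from every tumor and reference, and fitting again, repeating until r clears -0.3.

Even in the human setting, this has not been shown to give more accurate estimates. It may discard real subset differences, so distinguishing markers must remain. Clearing my own stopping threshold is no validation either. I'll log the genes and the first and last correlations, and request CD4 and CD8 staining before relying on a pruned canine fit.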